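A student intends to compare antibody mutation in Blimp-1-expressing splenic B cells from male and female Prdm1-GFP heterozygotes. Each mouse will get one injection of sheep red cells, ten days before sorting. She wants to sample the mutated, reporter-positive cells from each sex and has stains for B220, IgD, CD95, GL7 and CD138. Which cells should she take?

Question 1: What would requiring GL7 cost her?

Answer: She would miss mutated, reporter-bright cells with little or no GL7.

Question 2: Why not simply ignore GL7?

Answer: That admits GL7-negative dim cells, which are mostly unmutated.

Question 3: What is a workable sort?

Answer: She should plot GL7 against GFP within B220-positive, IgD-low, CD95-positive cells. In both sexes, she should keep GL7-positive reporter-expressing cells, add GL7-low or negative bright cells, and discard GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are also largely unmutated this early.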